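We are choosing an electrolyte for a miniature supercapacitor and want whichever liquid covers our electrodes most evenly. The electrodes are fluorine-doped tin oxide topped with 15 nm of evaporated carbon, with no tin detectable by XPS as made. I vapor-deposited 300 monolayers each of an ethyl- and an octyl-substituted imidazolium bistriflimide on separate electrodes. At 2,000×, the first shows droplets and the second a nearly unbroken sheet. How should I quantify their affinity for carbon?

Start by establishing whether your electrodes are still carbon-covered. These liquids can dislodge thin evaporated carbon, so the as-made spectrum cannot identify today's surface.

Raise the magnification to 20,000–100,000× and compare the spaces between droplets with undosed coated and uncoated electrodes. Look for tin oxide grains and receding carbon. Inspect the octyl sheet too, since pinholes can hold nanodroplets on exposed support. AFM steps near 15 nm would strengthen the case for damage. A missing tin signal would not clear the samples, because liquid can mask it.

Next, make a series from 25 to 200 monolayers for both electrolytes, dosing separate uncoated controls alongside. Your present dose is suspect, as 20 nm of carbon on indium tin oxide can be breached by around 200 monolayers of a bistriflimide. The evidence is largely qualitative and your electrode differs, so find its own limit.

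Finally, compare coverage and angles at one dose where both coatings hold, away from their edges. Read that result against the whole series, since droplets can sit on a wetting layer and need not mean poor affinity.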